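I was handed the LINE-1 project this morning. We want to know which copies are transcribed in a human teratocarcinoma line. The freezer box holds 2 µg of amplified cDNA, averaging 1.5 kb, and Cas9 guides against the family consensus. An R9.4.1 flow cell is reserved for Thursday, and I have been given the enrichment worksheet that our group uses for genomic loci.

My tube holds twenty times as many ends as equivalent 30 kb DNA. The worksheet's phosphatase won't touch their 3′ hydroxyls, which probably capture adapters by one strand. I'd lose over half my available pores to adapter.

I'll therefore cap the ends first, using 20 U terminal transferase and 0.1 mM ddGTP in cobalt-supplemented buffer for two hours at 37 °C. Then I'll inactivate, purify, dephosphorylate and cut. Since Cas9 clings afterward, I'll digest it and inactivate the protease before tailing, which should roughly quadruple output. Thursday's pore display should show hardly any adapter.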